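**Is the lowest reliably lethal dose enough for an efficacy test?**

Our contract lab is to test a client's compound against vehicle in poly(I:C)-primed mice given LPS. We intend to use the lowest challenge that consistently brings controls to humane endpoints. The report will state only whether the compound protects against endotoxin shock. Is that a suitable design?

**Accepted answer**

Yes. You would need a stronger challenge if survival had to demonstrate caspase-11 inhibition, because blocking TLR4 can also save primed mice at doses short of roughly 25 mg/kg. Your report assigns no target, and protection through TLR4 still counts as protection against shock. A higher dose would add severity and could hide a useful benefit. Randomize the animals, score them blind, follow them long enough to distinguish recovery from delay, and go ahead with the dose you planned.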